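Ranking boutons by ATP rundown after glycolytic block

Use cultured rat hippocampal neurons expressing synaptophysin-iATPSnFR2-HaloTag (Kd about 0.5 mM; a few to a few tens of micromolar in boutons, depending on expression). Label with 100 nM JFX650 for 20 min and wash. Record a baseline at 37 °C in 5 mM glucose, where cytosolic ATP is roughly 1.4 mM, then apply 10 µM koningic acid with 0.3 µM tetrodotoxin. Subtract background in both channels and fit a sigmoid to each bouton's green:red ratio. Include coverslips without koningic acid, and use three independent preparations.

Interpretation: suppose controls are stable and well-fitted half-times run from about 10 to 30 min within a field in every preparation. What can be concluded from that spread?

We are comparing boutons with one another, so let's ask what differs between them besides ATP handling. Sensor abundance is the first candidate, because the sensor binds ATP and could slow its disappearance. With a Kd of 0.5 mM and ATP at 1.4 mM, it is about 74% occupied. Even 30 µM sensor then holds only about 22 µM ATP, under 2% of the free pool. To stretch rundown threefold, it would need to hold an amount comparable to or larger than that pool, so buffering falls far short.

Next, does the ratio really cancel optical differences? Expression and bouton size largely divide out. Incomplete Halo labelling doesn't, but it multiplies each trace by a constant, which leaves the fitted half-time unchanged. We would need an error that varies with time. Stable controls argue against bleaching or drift, although they cannot cover acidification caused by the block itself. That could dim the green signal somewhat, but it would have to differ greatly between neighbours and rival the sensor's large ATP response to create a 20-minute spread. That is unlikely in silenced neurons sharing one bath, which also delivers drug across a field much faster than this.

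Finally, does the midpoint mean the same thing everywhere? If ATP falls towards zero, the signal is halfway down at about 37% occupancy, or roughly 0.3 mM ATP. Starting at 1 or 2 mM instead moves that only to about 0.25 or 0.33 mM. We are therefore timing arrival at a similar low concentration, rather than the loss of half the ATP.

We can conclude that boutons really differ, by about threefold, in how long they sustain ATP after glycolytic block without action potentials, and we can rank them accordingly. The spread alone doesn't identify the cause, since starting reserves, resting consumption, mitochondrial supply and exchange with the axon all contribute.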